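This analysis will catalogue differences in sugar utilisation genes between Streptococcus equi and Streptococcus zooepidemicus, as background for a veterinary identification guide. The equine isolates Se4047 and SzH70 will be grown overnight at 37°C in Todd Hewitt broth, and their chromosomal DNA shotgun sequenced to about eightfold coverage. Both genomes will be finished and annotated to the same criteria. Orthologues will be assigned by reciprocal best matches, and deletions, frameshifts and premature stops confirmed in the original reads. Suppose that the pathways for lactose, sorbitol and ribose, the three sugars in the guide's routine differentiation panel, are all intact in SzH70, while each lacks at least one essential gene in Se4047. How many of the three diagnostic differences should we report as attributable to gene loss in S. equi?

The genotypes you describe line up with the established phenotypes: S. zooepidemicus typically ferments lactose, sorbitol and ribose, whereas S. equi does not. I would first consider whether a gene could merely appear to be missing. Eightfold shotgun coverage leaves gaps in a draft, and reciprocal best matching can mishandle paralogues. However, both genomes will be finished and annotated alike, with the lesions confirmed in the reads. An artefact would have to survive those checks and land in precisely a pathway that S. equi is known not to use, which is very unlikely.

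The other question is whether two genomes can support a statement about loss in a species. A pairwise difference could reflect acquisition by SzH70, or a peculiarity of Se4047. Here, though, S. equi is a highly clonal lineage derived from a S. zooepidemicus-like ancestor, and use of these sugars is widespread in S. zooepidemicus. Loss is much the simpler explanation, and any pseudogenes or operon remnants would show the direction directly. That clonality also makes Se4047 a reasonable representative. S. zooepidemicus is more diverse, so occasional isolates may fail an individual sugar test, but that doesn't alter why S. equi is negative.

I would report all three diagnostic differences as attributable to gene loss in S. equi. List the affected genes for each sugar, distinguish deletion from inactivation by a frameshift or premature stop, and state that the attribution rests on comparing Se4047 with SzH70 alongside the known fermentation patterns.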